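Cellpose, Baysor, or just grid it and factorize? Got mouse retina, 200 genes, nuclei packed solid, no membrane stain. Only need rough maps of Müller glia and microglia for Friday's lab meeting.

Grid it, and plot the markers directly before you factorize. Packed nuclei are difficult for Cellpose, and nuclear masks miss the processes of both cell types. Baysor could eat your week in tuning.

Use whichever markers you have: Rlbp1, Glul, Slc1a3 and Sox9 for Müller glia, and P2ry12, Tmem119, Cx3cr1, C1qa and Hexb for microglia. Sum each set on a 2 to 5 µm grid, smooth with a sigma of about 5 µm, and overlay on DAPI. That may be all Friday needs.

For factors, run NMF with Kullback-Leibler loss on raw counts in 10 µm squares, starting with 15 to 20 components and dropping nearly empty squares. Leave out Rho and other dominant rod genes if they swamp the fit. Squares this small can be too sparse for ICA to group a cell type's markers, so if NMF also gives single-gene factors, 20 to 40 µm may help. Müller signal should be strong in the inner nuclear layer and extend radially. Microglia should form sparse spots, mainly in the plexiform layers in healthy retina. They may be too rare to get a factor, so keep the marker map and trust spots where two or three different markers coincide.

If you later need cell counts or expression per cell, try Baysor with Cellpose nuclei as a prior, tuning on a small crop first.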